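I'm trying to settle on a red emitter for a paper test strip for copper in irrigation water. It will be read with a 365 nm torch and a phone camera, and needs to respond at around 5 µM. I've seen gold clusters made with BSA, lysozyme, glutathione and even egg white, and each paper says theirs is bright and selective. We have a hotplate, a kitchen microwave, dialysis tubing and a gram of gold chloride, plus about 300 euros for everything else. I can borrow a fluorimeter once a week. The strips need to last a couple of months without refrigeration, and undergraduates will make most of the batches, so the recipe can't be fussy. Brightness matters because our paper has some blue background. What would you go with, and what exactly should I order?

I'd go with BSA-gold. It's cheap, forgiving, red under 365 nm light and quenched by copper. Lysozyme is a reasonable backup, but egg white varies and common glutathione recipes emit orange.

Order these, at roughly these prices:

1. Get 25 g of fraction V BSA from one lot, at least 98% pure and not labeled fatty acid free (€90 to €130). Higher purity tends to give brighter clusters, and the bound fatty acids may help a little too.
2. Buy sodium hydroxide and copper sulfate pentahydrate (€30).
3. Get Whatman grade 1 paper, since your blue background may come from brighteners (€25).
4. Add HEPES and food-grade trehalose (€50).
5. Buy an orange long-pass camera filter to block the blue (€20).
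6. Get pH strips, a thermometer and distilled water (€30).

Mix 5 mL of 50 mg/mL BSA with 5 mL of 10 mM gold chloride, assuming yours is chloroauric acid. Keep metal spatulas away from it. Stir hard for two minutes, add 0.5 mL of 1 M NaOH wearing goggles, and hold in a 37 °C water bath for 12 hours. Skip the microwave, which is harder to reproduce. Dialyze for a day against water, finishing in 10 mM HEPES at pH 7. Add 5% trehalose, dry 3 µL spots, and seal them in foil with silica gel.

Your main risk is sensitivity at 5 µM. Try undiluted, fivefold and twentyfold diluted clusters, since lighter loading usually responds to less copper. If that falls short, wick more sample through the spot. Photograph in a dark box with locked exposure and white balance, comparing the red channel against an equally wet blank.

Calibrate from 0 to 20 µM in real irrigation water, because organic matter binds copper. Mercury also quenches, so confirm important positives independently. Use the weekly fluorimeter slot to check batches, and start aging strips at room temperature and 40 °C now, since two months' shelf life needs testing.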